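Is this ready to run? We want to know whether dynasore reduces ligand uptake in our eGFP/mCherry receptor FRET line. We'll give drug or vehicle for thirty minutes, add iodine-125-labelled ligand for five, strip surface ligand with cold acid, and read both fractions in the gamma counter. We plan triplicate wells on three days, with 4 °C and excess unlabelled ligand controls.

A drug applied to fluorescent cells makes me pause, since anything that shines alongside a reporter can be confused with it. Certain flavonols inflate the signal from fluorescent parasites in macrophages, probably because the cells retain glowing compound. Dynasore itself emits green and red light, even after fixation and rinsing, and can make eGFP's 2.0 ns lifetime look like 0.7 ns. That imitates FRET and defeats matched donor references, so lifetime work needs blanks and an anisotropy cross-check.

Your samples may well glow too. To mislead you, though, that light must reach the measurement, and a gamma counter registers radioactive decay. No amount of fluorescence changes those counts.

Run it as written. Subtract nonspecific counts, calculate the ratio of internal to surface ligand, and compare drug with vehicle across the three days.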